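When you use an antibody to detect or enrich 5-hydroxymethylcytosine (hmC) in double-stranded DNA, binding can depend on whether the opposite cytosine in the CpG is unmodified (C), methylated (mC) or also hmC. In gel shifts of short duplexes with one modified CpG, the polyclonal Active Motif 39769 binds hmC/mC and hmC/hmC but barely binds hmC/C, even at 1:100. Reading such binding as hmC content would miss hmC/C sites. The antibody also barely binds mC/mC, so the usual mC cross-reactivity control does not reveal the bias. Why the opposite cytosine matters is unknown.

Expect this bias with that polyclonal on short duplexes. It is not established for other antibodies, lots or sequence contexts, or for native genomic DNA, so in those cases check your reagent before using it on duplexes. Some monoclonals bind single-stranded hmC yet fail to bind an hmC/mC duplex even at 1:10.

For the check, make hmC/C and hmC/mC duplexes from the same labelled hmC strand. Use that strand alone as the positive control and mC/mC as the negative. Anneal with excess unlabelled strand, for example 2.5 µM to 1.5 µM labelled, so leftover labelled strand cannot mimic duplex binding. One workable setup is 750 pM probe and 3.4 µM nonspecific competitor, incubated with antibody overnight at 4°C and run on a native gel. Use your working antibody concentration, and dilute further if both hmC duplexes shift completely, because saturation can hide a difference.

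Clear, equal, partial shifts of both hmC duplexes, with little mC/mC binding, mean this bias is absent in that context. Unequal binding, or binding only to the single strand, makes the antibody unsuitable for surveying hmC in duplexes. If nothing binds, troubleshoot the antibody or assay.

Standard immunoprecipitation and dot blotting of fully denatured DNA need no correction for this effect, because the partner strand is gone. Mass spectrometry of digested nucleosides is also unaffected. None of these tells you which cytosine sat opposite each hmC.

To survey hmC with an antibody regardless of its partner, fully denature the DNA before adding the antibody.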